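Retinal pigment cells are moved into clear buffer so that a nitric oxide dye can be read against little background. Unless that buffer contains a fuel such as pyruvate, their usual rise in signal under red light disappears, possibly because respiration goes unfed.

Mouse muscle in a simple bath has glucose and amino acids, yet stretching it fails to raise protein synthesis detectably. Complete culture medium permits the response, through an ingredient still unidentified. A convenient solution can evidently set the limit on what living material does.

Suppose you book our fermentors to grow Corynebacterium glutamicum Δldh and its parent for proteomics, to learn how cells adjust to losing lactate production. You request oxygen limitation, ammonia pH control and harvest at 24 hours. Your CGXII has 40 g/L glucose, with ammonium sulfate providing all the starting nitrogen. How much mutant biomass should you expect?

Your request, too, uses a shortened recipe, and cells given ample fuel can still be held back by something else. Your medium corresponds to the muscle bath, and what it omits from standard CGXII is urea. Expect about half the parent's biomass in a run of several days, though the gap at 24 hours may be smaller. You could easily attribute that deficit, and the protein changes accompanying it, wholly to redox imbalance.

Unlike the muscle case, this one has a known single supplement. Urea returns Δldh growth to approximately the parent's, although the evidence comes from one strain background and the mechanism is unsettled. Adequate ammonium on paper doesn't exclude a benefit, since urea also releases CO2.

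We advise booking both strains with and without 5 g/L filter-sterilised urea, in replicate, at identical agitation, aeration and volume. Have acid ready for an early pH rise. Confirm that growth and glucose uptake approach the parent's before interpreting the proteomes. If these runs will also nominate production strains, shortlist by product per biomass, because the poor grower may win in fed-batch once supplemented.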